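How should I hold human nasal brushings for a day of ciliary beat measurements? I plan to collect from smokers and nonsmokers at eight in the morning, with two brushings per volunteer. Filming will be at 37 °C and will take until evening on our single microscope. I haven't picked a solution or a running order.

**Best answer:** Your samples will wait for very different lengths of time. Living material need not keep its original rate just because it survives, so a queue can create differences of its own. Film the smokers last, and any speeding or slowing during storage will be credited to smoking.

The warning comes from mouse trachea. At 37.5 °C, 150 mM NaCl, 4.15 mM KCl and 10 mM glucose sustain its beating for twelve hours without added calcium, magnesium or buffer. Yet frequency climbs by about a third, nobody knows why, and without glucose it drops.

Neither recipe nor drift is established for human cells. Follow spare brushings all day in that solution and in L-15 with 10% fetal bovine serum, checking frequency, viability and pH. Choose your bath from that pilot, then film smokers and nonsmokers in pairs matched for time since collection.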